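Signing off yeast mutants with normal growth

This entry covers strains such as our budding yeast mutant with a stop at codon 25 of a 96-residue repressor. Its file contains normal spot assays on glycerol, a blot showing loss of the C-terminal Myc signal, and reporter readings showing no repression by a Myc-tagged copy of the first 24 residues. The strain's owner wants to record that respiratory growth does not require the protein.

1. List the upstream peptide and any products of downstream in-frame starts, since each could be active. The blot misses anything that ends before Myc.
2. Build a strain that makes none of them, such as a deletion sparing overlapping genes. This defines complete loss.
3. Measure the reporter in wild type, the exact untagged stop mutant, the null and an empty control together. This step matters most, because a short peptide may work fully on its own and fail once Myc is attached. Evidence for that comes from one plasmid-expressed protein, so check your own case.
4. Calculate (null − mutant)/(null − wild type) from normalized signals to measure the surviving repression. Values near zero support loss, while values near or above one indicate retention.
5. Set aside the tagged fragment's result unless an otherwise identical untagged construct agrees. Another tag could interfere just as much.
6. Spot the null on glycerol, because its growth decides whether the protein is dispensable there. If only the null struggles, test rescue with the untagged fragment. Until then, record the requirement as unresolved.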